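Dear colleague,

A uniform-attractant control is meant to show how immune cells move when nothing points the way. Equal attractant goes into a collagen droplet and the surrounding medium. Yet cells can still drift outward, possibly because collagen holds some attractant and leaves a faint gradient. Subtract that drift and you discard real directed movement.

Pharmacologists have a similar difficulty. They inject rats with vancomycin, expecting it to bypass the gut bacteria that an oral dose disturbs. Bacteria-related metabolites fall anyway, possibly because some drug arrives in bile. Both controls may be delivering a weak dose of the very thing they were meant to omit. That brings me to your schedule.

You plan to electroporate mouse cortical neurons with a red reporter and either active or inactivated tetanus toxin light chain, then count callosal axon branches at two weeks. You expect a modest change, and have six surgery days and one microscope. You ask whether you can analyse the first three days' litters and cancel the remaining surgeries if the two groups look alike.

That stopping rule trusts the inactivated chain as others trust the uniform droplet or the injection. If it pulls branching even partway toward the active phenotype, the groups will converge, and you may cancel a project that has a real effect to find.

I can't say that this happens in mice. But in flies, the inactivated line IMPTNT-V can change branching slightly, and it may retain some activity. So include reporter-only animals from the first surgery day, and spread all three groups across every day. At the halfway point, compare each toxin construct with reporter-only and with the other. Write down beforehand the smallest change you care about, and stop for lack of effect only if the confidence interval for active toxin against reporter-only excludes it.

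With best wishes for the surgeries.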